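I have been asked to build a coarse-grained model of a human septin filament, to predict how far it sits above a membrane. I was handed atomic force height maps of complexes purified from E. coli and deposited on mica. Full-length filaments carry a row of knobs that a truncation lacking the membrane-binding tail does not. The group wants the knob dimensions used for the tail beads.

My predicted gap will depend directly on those beads, so what are the knobs made of? A tail that binds membranes could have collected bacterial lipid and kept it through the columns. That lipid would repeat wherever the tail does and disappear with the truncation. I could end up modeling cargo as protein.

The evidence that septins do this is only indirect, so I need chemistry on our own batches. I'll request chloroform and methanol extracts of both constructs and a buffer blank, with mass spectrometry for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and detergent.

Meanwhile, I can check sizes. At 1.2 nm³ per kDa, a 15 kDa tail should occupy about 18 nm³, though the tip will broaden it. I'll also look for knobs that merge.

If lipid turns up, I need new maps after a CHAPS wash and detergent removal, with lipid loss and complex integrity confirmed. If sensitive assays find nothing and the knobs stay tail-sized, I can use them. Until then, I'll size the beads from mass and mark the gap as provisional.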